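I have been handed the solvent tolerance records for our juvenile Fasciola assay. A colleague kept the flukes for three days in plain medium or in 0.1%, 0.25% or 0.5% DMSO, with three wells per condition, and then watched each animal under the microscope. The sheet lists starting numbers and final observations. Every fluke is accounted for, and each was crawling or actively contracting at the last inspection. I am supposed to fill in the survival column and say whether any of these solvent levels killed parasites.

Ordinarily one takes the moving fraction as survival, and the weakness is that living, paralysed flukes get written off as dead. If there were still animals on this sheet, I would need a viability stain to classify them. But there are none. Every fluke was moving under its own power, which is enough to show that it was alive, so I can use the counts directly.

For each well, I will calculate 100 × moving flukes / flukes examined, which gives 100% throughout. I will put the counts and the number of wells beside each condition, so readers can judge how much evidence there is. A small sample could miss a low death rate.

My summary will say that all juveniles survived 72 hours in up to 0.5% DMSO, as shown by active movement. Staining would add nothing to that answer. The observations do not tell me whether the flukes moved as vigorously as those in plain medium, so our drug plates will keep their matched solvent controls as usual.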